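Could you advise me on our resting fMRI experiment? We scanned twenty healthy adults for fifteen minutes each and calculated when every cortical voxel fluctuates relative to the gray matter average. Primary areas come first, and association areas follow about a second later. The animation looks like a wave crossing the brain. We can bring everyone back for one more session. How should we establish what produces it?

Most people would first trace blood flow along the wave, but arrival differences are too small to explain it fully. Unequal local hemodynamic response times are likelier. Labs disagree, so check directly.

Present a wide-field reversing checkerboard, 6 seconds on and 24 off. Map lags against the activated region's mean. Center both maps, correlate shared voxels, and test Fisher-transformed correlations across participants. Agreement means a simultaneous trigger can produce your wave in visual cortex. Don't count on global signal regression to remove it, because individual networks carry similar delays.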